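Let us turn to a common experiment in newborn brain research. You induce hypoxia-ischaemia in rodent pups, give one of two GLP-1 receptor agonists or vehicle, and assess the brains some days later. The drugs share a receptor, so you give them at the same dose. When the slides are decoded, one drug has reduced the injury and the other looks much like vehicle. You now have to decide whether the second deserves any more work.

You may be tempted to blame noise or the blood-brain barrier. Look at blood glucose first. These drugs seldom cause hypoglycaemia in adults, but an injured pup is more vulnerable. In neonatal mice, 0.5 µg/g semaglutide can bring on hypoglycaemia within half an hour, sustain it for a day or more and increase deaths, while that dose of exendin-4 protects without it. Low glucose worsens the injury and may cancel the whole benefit.

So sample every group, including vehicle, before dosing and at 30 minutes, 2 hours and 24 hours. Do this in injured animals, because healthy ones may falsely reassure you. Count the deaths too, and if you score them as maximal injury, show the survivors separately as well.

Where glucose falls, give 2 mg/g orally, measure again and add more as needed. Then titrate each drug on its own, remembering to go downwards. For semaglutide, explore about 0.1 to 0.5 µg/g, beginning with single injections because it is long-acting. You want protection with normal glucose and no excess deaths. A lower dose with glucose support is your best chance of finding it.

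Still worried about penetration? Assay brain cAMP, an indirect sign of engagement, which both drugs can raise within 30 minutes of intraperitoneal injection in uninjured pups. Do not count on subcutaneous dosing to solve things, since semaglutide then acts more slowly and still lowers glucose.

Next, test the explanation using vehicle, the original dose and the lower dose, each with and without glucose. If supplementation makes the original dose protective against supplemented vehicle, you have evidence of masking. Take temperatures after the pups rejoin the dam, because cooling could flatter your drug.

The evidence here is thin, covering one strain treated immediately after injury. Hypoglycaemia is only the probable culprit, and why the drugs differ is unknown. If your glucose readings are normal, move on to exposure, timing and statistical power.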